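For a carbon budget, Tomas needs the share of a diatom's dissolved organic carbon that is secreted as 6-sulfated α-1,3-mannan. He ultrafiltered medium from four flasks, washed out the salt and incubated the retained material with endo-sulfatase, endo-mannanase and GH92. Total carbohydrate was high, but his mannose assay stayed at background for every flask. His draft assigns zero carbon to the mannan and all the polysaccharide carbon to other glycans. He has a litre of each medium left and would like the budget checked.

Flat readings like these can arise in a culture full of mannan. Ultrafiltration collects the target together with other secreted polymers, and active enzymes may do nothing in that mixture. Every flask would fail alike, so agreement among replicates offers no reassurance. The evidence for this effect is limited and qualitative, and fucans are only a suspected cause. For now, Tomas should replace his zero with "inconclusive" and proceed as follows.

1. Above all, he should enrich the mannan by anion exchange before digestion. He can load about 200 mL of filtered medium, wash with 1.35 M NaCl, elute with 2.5 M and desalt. With an untried strain or resin, he should collect salt steps and find the mannose-rich ones by acid hydrolysis.

2. He should digest with the three enzymes at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts, and include a heat-inactivated control.

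3. He needs a readout for mannose-6-sulfate, the main product, which his assay misses. He can use PAHBAH, or release free mannose with an exo-acting mannose-6-sulfate sulfatase.

4. After subtracting the control, he should calibrate against digested pure mannan and run a known amount through the column to measure recovery, expecting roughly 80%. Culture concentration is the mannan mass in the eluate divided by (fractional recovery × culture volume). The weight of isolated material can badly underestimate it.

5. For any remaining negative, he should add equal amounts of pure mannan to the eluate and to buffer. A weaker gain in the eluate calls for further cleanup, whereas equal gains support "not detected."

The budget entry is then the mannan concentration multiplied by its carbon mass fraction and divided by the dissolved organic carbon concentration, in matching units. Quantification is not established across diatom species, so his recovery checks belong in the report.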